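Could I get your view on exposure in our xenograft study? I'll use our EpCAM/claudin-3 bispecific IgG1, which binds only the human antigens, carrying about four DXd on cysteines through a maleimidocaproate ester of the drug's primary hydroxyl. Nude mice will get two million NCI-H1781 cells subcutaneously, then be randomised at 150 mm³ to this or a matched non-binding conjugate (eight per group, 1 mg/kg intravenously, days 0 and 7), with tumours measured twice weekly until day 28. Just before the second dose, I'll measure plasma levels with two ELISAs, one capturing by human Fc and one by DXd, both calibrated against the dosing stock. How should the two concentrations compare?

The ester is what catches my eye. Standard deruxtecan holds DXd through a peptide and an aminomethylene spacer, whereas yours uses an unhindered ester of a primary alcohol. Mouse plasma is rich in the carboxylesterase Ces1c, and nude mice are no exception. Could the antibody shield that bond? Perhaps partly, but it would have to survive seven days at the end of a flexible caproate spacer. Even an illustrative half-life of one day leaves under 1% of the drug attached, and maleimide exchange adds further loss.

The antibody itself should persist. It has no mouse antigen to bind, so from a peak of roughly 20 µg/mL I'd estimate a few µg/mL on day 7, perhaps less with tumour uptake. Fc capture counts it whether loaded or bare. DXd capture needs at least one attached drug, so it can understate early losses, but the signal collapses as the last drugs come off. Calibration against the stock only makes the assays agree for intact material.

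So I expect the DXd-capture concentration to be far below the Fc concentration, possibly below quantification, in both arms. The Fc result would greatly overstate conjugate exposure, and weak tumour control could reflect the linker rather than your targets.

Before dosing, I'd incubate the conjugate in mouse plasma at 37 °C and follow drug loading by LC-MS. If loss is rapid, switch to the GGFG linker, and add samples at 1, 6 and 24 hours.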